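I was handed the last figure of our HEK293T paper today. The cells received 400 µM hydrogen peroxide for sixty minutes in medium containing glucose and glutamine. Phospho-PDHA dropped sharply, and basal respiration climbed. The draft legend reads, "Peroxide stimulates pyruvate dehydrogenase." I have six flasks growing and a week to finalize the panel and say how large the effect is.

I suspect the legend has the direction wrong. Peroxide can reversibly oxidize Cys488, Cys586 and Cys618 of DLAT, the complex's E2 subunit, inhibiting the enzyme even as PDHA loses its inhibitory phosphate. Respiration offers no independent support, since glutamine use could explain the climb.

My flasks should therefore go toward a direct activity assay. I will match density and timing because cells clear peroxide quickly, isolate mitochondria with phosphatase inhibitors, and divide each rate by protein content. The treated-to-untreated ratio gives the effect size, and I expect it to be below one. First I must read the buffer recipes, because a reductant could undo the inhibition before I measure it.

With the spare cells, I will test whether any deficit survives dichloroacetate, which would argue against phosphorylation, and whether blocking glutaminase turns the respiratory rise into a fall. Findings differ among labs, so our own assay has to decide.

Meanwhile, my legend will read, "Peroxide lowered inhibitory PDHA phosphorylation; activity was not measured and may have fallen through DLAT oxidation."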